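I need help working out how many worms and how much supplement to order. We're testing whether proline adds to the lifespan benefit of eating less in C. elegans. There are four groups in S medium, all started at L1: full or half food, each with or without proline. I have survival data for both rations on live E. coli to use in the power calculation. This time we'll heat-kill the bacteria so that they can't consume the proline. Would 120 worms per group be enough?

Before calculating numbers, make sure the half-food groups will contain adults. Your old cultures had a wide margin, since live bacteria can often be diluted many times over. With heat-killed food, halving alone can arrest larvae as dauers. Ordering more worms won't solve that, because the few that mature would be a selected subset, distorting the interaction you want to estimate.

Keep the killed food, since live cells could metabolize your supplement, and proceed in this order.

1. Prepare food under fixed heating and storage conditions, and verify that full ration produces adults at your worm density.
2. Raise one population on that ration. Wash the young adults and allocate them to the four treatments.
3. If treatment must begin at L1, first follow maturation for a week at 200, 100, 75, 50 and 25 percent food, with and without proline. Keep only rations where almost everyone matures. The twofold limit rests on little evidence, so measure your own.
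4. Then calculate the sample size for the smallest interaction that matters, treating the live-food variability as provisional. Allow for losses, and order proline for the resulting culture volume.

Avoid rescuing growth with peptone, which can itself shorten life.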